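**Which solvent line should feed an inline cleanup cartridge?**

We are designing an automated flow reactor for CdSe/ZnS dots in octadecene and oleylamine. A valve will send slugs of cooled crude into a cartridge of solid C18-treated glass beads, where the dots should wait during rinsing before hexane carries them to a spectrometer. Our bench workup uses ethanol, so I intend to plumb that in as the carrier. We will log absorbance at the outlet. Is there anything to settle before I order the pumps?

**Best answer:** A quick vial test would show ethanol turning the crude cloudy, and you could wrongly take that as proof of capture. It only shows agglomeration. Judged by eye, those agglomerates don't adhere to flat slides, and their retention in a cartridge hasn't been established.

Methanol is a carrier known to work. The octadecene remains a separate phase, and the dots stay on silanized beads. Ethanol is useful afterwards, because it mixes better with oil and ligands and extracts more per volume.

Find the volume that clears 99.5% of a dye pulse from your cartridge. Program methanol conditioning and loading, two of those volumes of methanol, half a volume of ethanol, and then hexane. A workable scale is 2 mL of crude per 24 mL column at 10 mL/min.

This is established for one crude with 19% oleylamine by volume, so run yours through a small cartridge first. Compare dilution-corrected first-exciton absorbance times volume in feed, waste and product. If the dots stay until the hexane arrives, build three solvent lines and make methanol the carrier.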